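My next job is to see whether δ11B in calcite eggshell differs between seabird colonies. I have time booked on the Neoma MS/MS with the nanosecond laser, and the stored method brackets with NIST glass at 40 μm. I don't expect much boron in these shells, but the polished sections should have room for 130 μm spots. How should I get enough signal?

I need to enlarge the glass spot along with the eggshell spot. Opening only the carbonate beam pushes δ11B upward on this instrument, the opposite of what a Neptune does. I'll put both at 80 μm, about 4.5 J/cm² and 12 Hz, and look for roughly 40 mV of 11B, where reproducibility is typically better than 1‰. Anything larger needs its own accuracy check first. My session will start with a carbonate standard at 80 μm, and I'll move to the eggshells once it agrees with its accepted value.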